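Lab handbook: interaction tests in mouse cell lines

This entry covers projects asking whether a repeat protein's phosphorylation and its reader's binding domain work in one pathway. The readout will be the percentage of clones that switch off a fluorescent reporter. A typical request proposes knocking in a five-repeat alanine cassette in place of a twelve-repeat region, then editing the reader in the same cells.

A line with fewer repeats carries an extra mutation. In fission yeast Spt5, this produces strong synergy with a reader mutation despite a normal-looking short control, so check before trusting shortened mouse alleles.

1. Knock in all twelve repeats, each substituted, so that length stays constant.
2. Score wild type, both singles and the double together, because interaction is judged against the singles.
3. Pair any tagged wild-type reader with each array allele, because tags can mimic binding mutations.
4. Record five-repeat doubles as triple mutants, and assign pathways from the twelve-repeat lines.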